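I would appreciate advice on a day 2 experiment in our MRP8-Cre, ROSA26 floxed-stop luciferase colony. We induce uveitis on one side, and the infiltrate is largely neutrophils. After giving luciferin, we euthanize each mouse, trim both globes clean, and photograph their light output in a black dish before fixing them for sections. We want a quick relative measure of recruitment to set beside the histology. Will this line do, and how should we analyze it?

Yes, your line suits this experiment. MRP8-Cre, also called S100A8-Cre, becomes unreliable when the eyes are imaged in a living mouse, possibly because light from neighboring skin hides the difference between them. That is when I would move to LysM-Cre and scale the readings to head fur. You are putting trimmed globes in a dish, so the surrounding tissue is gone before the shutter opens.

Go ahead with a standard paired analysis. Hold the luciferin dose constant, along with the intervals from injection to euthanasia and from euthanasia to imaging, since output changes quickly in excised tissue. Place both globes from a mouse in the same frame, facing the same way and far enough apart that their light does not overlap. Choose an exposure that avoids saturation, draw identical regions, and subtract the reading from an empty part of the dish. Then take inflamed minus fellow flux as one value per mouse, and compare it with sham-injected controls.

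Report the result as relative reporter activity, because it has not been calibrated to neutrophil numbers. Your sections will show whether the brighter globes also hold the heavier infiltrates.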